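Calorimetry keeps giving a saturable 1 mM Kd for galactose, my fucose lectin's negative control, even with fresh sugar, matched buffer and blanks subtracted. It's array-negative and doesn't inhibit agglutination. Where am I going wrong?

You may not be going wrong at all, because galactose could be binding at a separate site. Arrays usually tether sugars through the anomeric carbon, so they miss pockets that bury that hydroxyl, and inhibition only reports on the sites holding the red cells. Both can also miss millimolar binding simply because it's weak.

First check the bottle: L-fucose is 6-deoxy-L-galactose, so L-galactose would be a plausible ligand. Then titrate galactose into lectin saturated with fucose, keeping the same fucose concentration in cell and syringe.

- If the signal persists, suspect a second site. To exclude a dilution heat that your blank misses, run glucose and a couple of dissimilar sugars at the same concentration. Matching curves throughout suggest an artefact, but glucose alone can't settle it, as it may bind too.
- If it disappears, binding is probably at the fucose site. Confirm by titrating fucose into lectin with 10 mM galactose in both solutions, which should raise the apparent Kd about elevenfold. Galactose from another supplier will help exclude a tighter-binding contaminant.

At this affinity you'll be at low c, so fix the stoichiometry, reach 5 to 10 mM galactose in the cell, and trust Kd more than enthalpy. Retry agglutination inhibition up to 200 mM with just four agglutinating units, alongside fucose. A gap in potency far larger than the gap in Kd suggests separate sites. Use STD NMR if you still need independent evidence.

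If the binding holds up, report it as affinity for free galactose, which needn't be a natural ligand. For your negative control, use a sugar that titrates flat at two temperatures, since binding can give little heat at one.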